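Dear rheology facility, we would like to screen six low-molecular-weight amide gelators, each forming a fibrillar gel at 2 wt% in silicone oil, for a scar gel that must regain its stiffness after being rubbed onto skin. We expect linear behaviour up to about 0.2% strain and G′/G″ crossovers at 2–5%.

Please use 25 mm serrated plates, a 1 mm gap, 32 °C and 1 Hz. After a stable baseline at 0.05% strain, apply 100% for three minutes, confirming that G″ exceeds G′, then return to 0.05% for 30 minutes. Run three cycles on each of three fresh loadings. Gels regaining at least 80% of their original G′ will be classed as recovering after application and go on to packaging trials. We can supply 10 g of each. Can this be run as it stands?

The measurement settings are sound. A strain of 0.05% lies well inside the expected linear range, serrated plates limit slip, and 32 °C suits skin. Each loading takes about 0.5 mL, so 10 g is ample. Evaporation should be negligible with a nonvolatile silicone oil, and 30 minutes is a reasonable recovery window for the product.

The remaining issue is whether the destructive step represents rubbing. A strain of 100% is 20 to 50 times the expected crossover, so the gels should certainly yield. However, at 1 Hz the peak shear rate is only about 6 per second, and the plate rim merely moves 1 mm either way. Rubbing at an assumed 100 mm per second over a 0.1 mm film gives about 1,000 per second, with each stroke carrying material far from its original neighbours.

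That difference matters for fibrillar gels. G″ can exceed G′ once junctions loosen or a thin layer fractures, leaving largely intact fibres ready to reconnect. Sustained flow can also break, align or clump those fibres, and repair may then require dissolution and regrowth, which can be slow at skin temperature. A gel could therefore pass the proposed test yet remain soft after application. Confirming the crossover and repeating the cycles would not expose this, and the six gelators need not be affected equally.

The protocol should therefore be amended before it decides packaging trials. The mismatch with rubbing is clear, although whether any candidate would pass falsely is unknown. Keep the baseline, recovery measurement and replication, but replace the 100% oscillation with continuous rotation, aiming for 1,000 per second over a realistic rubbing time, using a narrower gap and finely roughened plates. Apply the 80% criterion to that result. Inspect the sample edge after shearing and repeat at a lower common rate if gel is expelled, since lost material would mimic poor recovery.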